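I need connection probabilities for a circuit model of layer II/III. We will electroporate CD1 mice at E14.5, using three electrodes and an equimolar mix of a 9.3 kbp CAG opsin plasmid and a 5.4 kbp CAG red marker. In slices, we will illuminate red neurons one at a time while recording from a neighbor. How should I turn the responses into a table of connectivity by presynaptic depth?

Your table depends on red neurons actually expressing the opsin. In mouse cortex, a larger plasmid labels superficial neurons, while a smaller one also labels deeper cells, even with identical promoters and molarity. Deep red cells without opsin would therefore be scored as unconnected, building a false gradient into your model.

Matching plasmid sizes largely prevents this separation. Lengthen the marker's backbone with noncoding DNA to about 9.3 kbp and inject the pair at equal molarity. Then, for each depth bin, divide the connections detected by the pairs tested.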